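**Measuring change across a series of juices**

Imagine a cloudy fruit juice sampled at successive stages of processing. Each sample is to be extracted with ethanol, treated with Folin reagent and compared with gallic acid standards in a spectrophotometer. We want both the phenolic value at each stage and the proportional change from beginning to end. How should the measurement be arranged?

A reading arises in two stages. First the sample reduces the reagent to form a blue colour, and then light passes through the mixture. Only the second stage requires a clear liquid, so solids can be removed at either of two points.

Call the result L when they are removed late, after the reaction, and E when they are removed early. Define k = E/L. For one cloudy juice, and possibly others, k is about two thirds to four fifths with nylon filtration, despite sonication in 80% ethanol. Centrifuging early at 10,000 rpm gives only slightly less. Timing is therefore the main choice.

For the first and last samples:

E(last)/E(first) = [L(last)/L(first)] × [k(last)/k(first)].

A constant k would cancel, preserving the proportional change. But k varies between samples, so no single multiplier converts E to L. If k falls while L rises, the trend flattens, as happens in fermenting sea buckthorn juice. This argument needs no assumption about why the readings differ, and does not certify L as the true content.

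To keep k out of the result, measure L:

1. Strain through 400 mesh cloth.
2. Add 4 mL of absolute ethanol to 1 mL of juice and sonicate for 30 min.
3. Carry the unclarified extract through the entire reaction.
4. Filter through 0.22 μm Nylon 66, doing likewise for standards and reagent blanks.
5. Read at 760 nm, correcting with a sample blank that omits the colour reagent.

For a different juice, solvent or membrane, k must be measured. Split representative extracts, including both ends of the series, and determine L and E in triplicate. For E, spin at 4000 rpm for 10 min and filter before reacting.

When the blank-corrected values coincide, choose by speed. When E is lower and late filtration is impractically slow, measure E throughout and label it as clarified extract. Otherwise, calculate the change from L.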